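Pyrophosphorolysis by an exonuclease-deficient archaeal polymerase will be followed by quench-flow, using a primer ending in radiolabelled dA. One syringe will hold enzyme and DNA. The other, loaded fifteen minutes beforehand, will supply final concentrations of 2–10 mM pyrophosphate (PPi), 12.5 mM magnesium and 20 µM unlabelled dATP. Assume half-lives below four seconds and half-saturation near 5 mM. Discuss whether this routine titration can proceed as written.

Model answer. Reincorporation of released label is the obvious concern, but the unlabelled dATP outcompetes it.

The weakness is that poorly soluble partners share a container long before the measurement begins. An overloaded solution has a limited life, counted from when its components meet, and a fast instrument cannot recover time already spent.

Here, PPi and magnesium stand together for fifteen minutes, at above their final concentrations, although only about 5 mM PPi remains dissolved. The stronger shots would deliver too little substrate, probably lowering the fitted maximum rate.

The loading should therefore change. Place PPi with enzyme and DNA, having established that it does not bind without metal, and deliver Mg²⁺ and dATP from the second syringe. Precipitation takes about 30 seconds under T7 DNA polymerase assay conditions. A turbidity test must show that this buffer allows the 16 seconds needed for four half-lives.

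Fit unscaled rates first. With T7, they stay hyperbolic as PPi approaches total Mg²⁺, probably because a slower step masks changes in chemistry. That is unproven for this enzyme, so if early rates decline at high PPi, repeat with extra Mg²⁺.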